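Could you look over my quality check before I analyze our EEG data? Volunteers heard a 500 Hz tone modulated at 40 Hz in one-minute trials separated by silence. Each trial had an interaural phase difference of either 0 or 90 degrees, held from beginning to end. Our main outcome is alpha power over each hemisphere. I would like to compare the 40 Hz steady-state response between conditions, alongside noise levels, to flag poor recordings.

Your check is reasonable. It becomes risky when interaural phase switches periodically, because a harmonic of the switching response can land on 40 Hz and inflate the peak. Modulation near 80 Hz is safer in those designs. Your phase difference stays fixed throughout each trial, so there is no switching response to supply harmonics.

Keep 40 Hz. Cut epochs containing whole modulation cycles, average their complex spectra, and compare amplitudes within each volunteer. Review any large discrepancy against neighboring noise bins and artifact rejection rates before excluding a recording.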